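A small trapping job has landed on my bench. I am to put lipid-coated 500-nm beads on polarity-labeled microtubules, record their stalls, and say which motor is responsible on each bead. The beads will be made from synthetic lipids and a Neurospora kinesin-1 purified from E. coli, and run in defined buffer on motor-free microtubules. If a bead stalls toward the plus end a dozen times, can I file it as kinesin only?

One-way stalls mislead when a bead could have an opposing motor aboard. Lipid-coated beads loaded from rat brain or Dictyostelium releasate usually pull one way per placement, and many reverse after release and return.

My only motor, however, is one kinesin made in bacteria, which have no dynein or kinesin of their own. There is no opponent to sit outside the contact patch or to be shut out by the first team. I'll record one placement per bead and file those with plus-end stalls as kinesin only.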